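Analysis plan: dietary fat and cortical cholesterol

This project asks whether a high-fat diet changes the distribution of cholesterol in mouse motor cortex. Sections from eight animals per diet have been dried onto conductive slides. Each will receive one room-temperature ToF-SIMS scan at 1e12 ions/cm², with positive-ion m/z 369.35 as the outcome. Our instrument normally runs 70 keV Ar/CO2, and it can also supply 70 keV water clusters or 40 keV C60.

The outcome lies in grey matter, exactly where our usual beam can almost lose cholesterol. Ar/CO2 preserves molecules well, but preservation cannot compensate for ejecting or ionising too few. We expect more m/z 369.35 from C60 despite its heavier fragmentation, although its grey-matter sensitivity is inconsistent between laboratories.

Water clusters will therefore be the provisional beam. A target of 0.20 eV/u sets their size at 70,000 / (0.20 × 18), or approximately 20,000 molecules.

Water's advantage over C60 on pure films may not carry over to our tissue. Before scanning either group, we will expose separate spare sections to each beam at the same dose. Yield will be calculated as counts / (dose × area) and averaged over five cortical and five callosal fields.

We will retain water if it detects cholesterol clearly throughout, because our question concerns relative abundance and water appears less vulnerable to matrix effects. Nearly blank cortex will be investigated as a measurement problem. Diets will be compared only after the callosal-to-cortical ratio has been checked against independently measured concentrations.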